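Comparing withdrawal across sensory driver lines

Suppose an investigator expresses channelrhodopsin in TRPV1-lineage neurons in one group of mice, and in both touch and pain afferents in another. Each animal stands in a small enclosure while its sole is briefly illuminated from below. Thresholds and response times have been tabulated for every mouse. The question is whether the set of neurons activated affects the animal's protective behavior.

Test every animal with a slow ramp as well as brief pulses. A square pulse recruits fibers almost simultaneously, and groups that look similar under that volley may diverge sharply under gradual stimulation. An intensity series alone can thus understate their difference.

Program a mounted source to deliver I(t) = Imax × t/T, where T is 15 s, and terminate it on withdrawal. A reasonable initial Imax, shared by all groups, brings the faster group's response to about 1–2 s. Obtain a minimum of seven ramp trials per animal, balancing waveform order and separating trials by at least two minutes.

Consistency is an outcome in its own right. One genotype may respond at nearly the same moment each time, while individuals of another range widely. Accordingly, compare each animal's coefficient of variation (SD/mean) alongside its median, and display cumulative latencies by waveform. Unanswered trials are counted and censored at the cutoff.

The approach has been examined in few settings and may not distinguish every pair of lines. Verify that the paw remained lit, exclude heating with opsin-free animals, and score licking before interpreting delay as reduced pain.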